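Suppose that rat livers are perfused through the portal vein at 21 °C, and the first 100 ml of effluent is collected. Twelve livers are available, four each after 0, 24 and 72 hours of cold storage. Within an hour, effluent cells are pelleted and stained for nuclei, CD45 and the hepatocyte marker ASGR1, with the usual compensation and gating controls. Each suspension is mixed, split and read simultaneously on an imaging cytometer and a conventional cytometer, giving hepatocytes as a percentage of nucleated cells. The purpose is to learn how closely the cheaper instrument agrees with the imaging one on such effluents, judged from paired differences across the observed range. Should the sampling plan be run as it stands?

If the cheaper instrument agrees with the imaging one, I should see small paired differences at both low and high hepatocyte percentages. Could I see that even if it measures these effluents differently?

Cold storage or perfusion at 21 °C might alter which cells are shed, and pelleting might lose fragile hepatocytes. ASGR1 staining could also weaken with injury. But all of that happens before the split, so both instruments receive the same material. It would matter if I wanted the liver's true shedding rate, whereas I only want agreement on the prepared suspensions.

Hepatocytes settle quickly and damaged cells deteriorate, which could make the aliquots differ. Mixing before splitting and reading simultaneously deal with unequal sampling and ageing. Any subsequent loss of large cells in one instrument's fluidics is part of the performance I want to measure.

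What about ASGR1-positive debris? The nuclear stain excludes anucleate fragments, and CD45 helps identify leukocytes carrying them. The conventional instrument may still misclassify clumps that imaging resolves, but that would appear in the paired differences, as it should.

The likeliest route to flattering agreement is that every sample contains almost no hepatocytes. Three storage times give me a reasonable prospect of a spread, though no guarantee. Still, a narrow range would be obvious in the results, and the claim is already confined to the range observed.

That leaves precision. Twelve independent pairs give a 95% interval for the mean difference of about ±0.64 standard deviations of the differences, and roughly ±1.1 for each limit of agreement. That can reveal substantial bias and give a rough measure of scatter, which suits the stated purpose.

I find nothing that would hide or manufacture disagreement between the instruments, so I would run the sampling plan as it stands.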